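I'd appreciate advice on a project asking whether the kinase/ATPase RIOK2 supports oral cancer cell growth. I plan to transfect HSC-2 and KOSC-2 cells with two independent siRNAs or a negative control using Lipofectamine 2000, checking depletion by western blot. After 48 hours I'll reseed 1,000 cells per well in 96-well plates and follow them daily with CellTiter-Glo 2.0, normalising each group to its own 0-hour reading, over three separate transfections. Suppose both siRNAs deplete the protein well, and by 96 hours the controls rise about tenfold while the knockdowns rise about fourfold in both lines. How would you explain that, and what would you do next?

Let's turn the curves into rates. Tenfold in 96 hours is about 3.3 doublings, or one every 29 hours, while fourfold is two doublings, or one every 48 hours. We have a 2.5-fold gap to explain, and two siRNAs agreeing in two lines make an off-target effect unlikely.

Since we are reading ATP and depleting an ATPase, could we be changing the signal per cell? RIOK2 uses ATP in maturing the 40S ribosomal subunit, a tiny share of the cell's turnover, and losing that consumption would, if anything, spare ATP. Reduced ribosome production could indirectly shrink cells or alter metabolism. But we normalise each group to its own reading taken 48 hours after transfection, so any stable difference per cell cancels. To erase the growth effect, ATP per cell would have to fall a further 60% relative to controls while the cells kept dividing at full speed. Some drift is plausible, but that combination is not.

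We can also ask whether the knockdown lasts, since our final reading comes six days after transfection. It may well fade, but recovery would narrow the gap, so we would be underestimating the dependence.

So we read this as RIOK2 supporting the growth of both oral cancer lines, most likely by sustaining ribosome production and protein synthesis. Next we would use EdU incorporation and cell-cycle profiles, alongside annexin V and cell counts, to separate slower division from increased death. We would test the mechanism by looking for 18S-E pre-rRNA accumulation, fewer 40S subunits and reduced puromycin incorporation. Then we would rescue with siRNA-resistant wild-type or catalytically inactive RIOK2 to learn whether its enzyme activity is required, and compare normal oral keratinocytes to see whether the cancer cells are unusually dependent.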